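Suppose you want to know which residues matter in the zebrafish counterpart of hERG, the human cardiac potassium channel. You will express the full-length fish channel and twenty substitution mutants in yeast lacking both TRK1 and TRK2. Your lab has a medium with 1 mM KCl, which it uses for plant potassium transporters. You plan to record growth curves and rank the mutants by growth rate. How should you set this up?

That 1 mM was chosen for efficient uptake proteins. Human hERG rescues these yeast at 5 and 10 mM KCl, but not below 2 mM, so your medium would make it look dead. Those figures come from one strain, differ between labs, and aren't established for the fish channel. So run a replicated KCl series in your own strain and medium, comparing the unmutated fish channel with empty vector. Rank mutants only at a concentration where those two reliably separate and where a nonconducting mutant, present at the cell surface, gives no rescue.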